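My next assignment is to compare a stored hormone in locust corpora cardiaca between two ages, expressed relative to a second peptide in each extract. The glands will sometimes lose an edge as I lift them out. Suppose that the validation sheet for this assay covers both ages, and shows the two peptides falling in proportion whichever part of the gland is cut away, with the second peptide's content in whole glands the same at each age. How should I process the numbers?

My one concern with a ratio is whether the denominator notices the same tissue loss as the numerator. Shore crab pericardial organs show why I ask. Their ecdysis-triggering hormone is concentrated beside the branchiocardiac veins, while bursicon is spread widely. Incomplete organs can give much less of the hormone, probably because the rich regions are missing, and steady bursicon cannot be assumed to prove good recovery.

Here, the validation sheet answers that concern. Both peptides drop together wherever the gland is cut, and this applies at both of my ages. If a lost edge takes a fifth of the hormone, it also takes a fifth of the reference, leaving the ratio unchanged. I do not need to know why they track each other. The reference is also constant in whole glands, so it will not introduce an age effect of its own.

I will assay both peptides in every extract, divide hormone by reference for each animal, and compare those ratios between ages. Glands with a missing edge stay in, and I will normalize as planned.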